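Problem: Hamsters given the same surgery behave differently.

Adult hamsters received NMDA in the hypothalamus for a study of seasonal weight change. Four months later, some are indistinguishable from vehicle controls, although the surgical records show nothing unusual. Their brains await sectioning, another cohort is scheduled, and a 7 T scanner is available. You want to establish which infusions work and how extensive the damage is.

Stain the existing brains for NeuN, and give new animals a T2-weighted scan one hour after infusion. Calculate damage as total neuron-free area times section interval. Low-magnification cresyl violet outlines recover only around half, and less in old lesions, because glia mask the border. On scans, expect brightness to be greatest at that hour and minimal after vehicle or failure. Use it only to identify successes, as it inflates size about fivefold. Results vary between labs and may not transfer from rat thalamus, so validate scans and stains in pilot hamsters.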